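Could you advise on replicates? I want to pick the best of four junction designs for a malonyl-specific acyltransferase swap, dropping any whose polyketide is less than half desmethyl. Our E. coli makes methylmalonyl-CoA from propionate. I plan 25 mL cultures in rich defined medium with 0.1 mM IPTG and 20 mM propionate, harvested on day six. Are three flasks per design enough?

Before counting flasks, notice that your pass mark depends on a building block you aren't feeding. When an ingredient runs short, competent machinery underperforms, and does so in every replicate. Isolated mouse muscle stretched in simple buffer can switch on growth signals without detectably making more protein, whereas complete medium allows both, possibly by supplying more nutrients.

Your unfed ingredient is malonyl-CoA. E. coli has little to spare, and propionate surrounds your domain with the competing extender. A good design can make twenty times more methyl than desmethyl product, so you might reject all four with tight error bars.

Fix the supply first. Integrate matC and matB, for malonate import and activation, under lacUV5, and add 20 mM neutralized sodium malonate with the propionate. The ratio can change by over two orders of magnitude. Pilot one design in triplicate, with and without matBC, each with and without malonate, checking that absolute desmethyl titre rises. Then calculate replication from the variance of the supplemented matBC cultures, and apply your cutoff only under those conditions.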